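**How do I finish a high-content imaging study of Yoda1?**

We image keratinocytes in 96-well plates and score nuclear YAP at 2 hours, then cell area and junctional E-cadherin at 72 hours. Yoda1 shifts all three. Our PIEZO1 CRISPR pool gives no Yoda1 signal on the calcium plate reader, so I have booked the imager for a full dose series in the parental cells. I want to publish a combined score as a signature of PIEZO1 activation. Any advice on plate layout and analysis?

Put knockout and scrambled-guide cells on every plate, and measure PIEZO1 dependence for each feature before combining them. Your plate reader reports minutes of channel activity, whereas three days may give Yoda1 other ways to act. Its slow effects frequently go away with the channel, even out to four days, but an early response can fade while a later one largely stays. Experience differs between labs, so check your keratinocytes as follows.

1. Give each genotype its own vehicle wells at each fixation time, and repeat with at least three independent cultures. Compare vehicle wells too, since knockout could alter resting shape.
2. Genotype the pool and use early passages. At each passage, show that calcium stays flat up to your highest concentration.
3. Make sure the knockout can still respond, using ATP for calcium and a stimulus such as EGF for the imaging features.
4. Run the dose series in both genotypes, with sister wells for early transcripts.
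5. For every feature, compute R = log(treated/vehicle in knockout) / log(treated/vehicle in scrambled). Zero means the response needs PIEZO1 entirely, and one means it is untouched by knockout. Give an interval across experiments, because R swings widely when controls barely move. Test genotype by treatment in a model matched by experiment.
6. Repeat the key conditions with siRNA, and use BAPTA-AM to ask whether the early response needs calcium.

Step 5 decides your signature. Include only features and doses with strong control responses and low R, and claim only the share that knockout removes.

If a feature persists, image validated null clones before labeling it off-target, because a well-averaged calcium signal can miss a few functional cells. Don't discard late features on principle, either. Evidence for persistence is thin and doesn't separate exposure time from readout type, and your result may not extend to stretch or other agonists.

*This was marked as the best answer.*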